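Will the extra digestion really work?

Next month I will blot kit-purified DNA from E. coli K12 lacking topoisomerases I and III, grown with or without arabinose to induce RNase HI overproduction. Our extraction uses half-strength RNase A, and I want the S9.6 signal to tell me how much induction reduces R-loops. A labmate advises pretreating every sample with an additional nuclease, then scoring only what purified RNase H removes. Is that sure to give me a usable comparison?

Yes, provided the nuclease is RNase III and your enzymes are active. The mutant keeps true hybrid signal after RNase III digestion, and RNase HI overproduction lowers that signal. What nobody can promise is that the recipe below is the best one, since it has not been weighed against alternatives.

Without this treatment, you risk measuring RNA. Double-stranded or folded RNA can outlast a weakened RNase A step, and S9.6 binds it strongly enough to produce a dark spot. That background is particularly high in the mutant without overproduction, which is your uninduced culture. Fading with arabinose could thus mean less hybrid, less RNA or less of each.

Here is what to do at the bench.

1. Dispense two 300 ng lots of DNA from each culture, induced and uninduced, into RNase III buffer.
2. Pipette 2 U of RNase III into all of them.
3. Supplement one lot per culture with 0.8 μg of RNase HI.
4. Hold the reactions at 37°C for 3 hours.
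5. Purify with phenol/chloroform and recover the DNA by ethanol precipitation.
6. Blot matching amounts on one membrane and probe with S9.6.
7. Calculate hybrid signal as the reading without added RNase HI minus the reading with it. Never include the residue left by both enzymes.

If you hope to skip RNase III later, first process a mock digest, an RNase H digest and a combined digest identically for each culture. Include a known hybrid that RNase H must eliminate and double-stranded RNA that it must leave intact. A further drop with RNase III reveals contaminating RNA, though not its origin, and means that every sample needs the enzyme. If RNase H alone blanks them all, it is enough for those cultures and that extraction.

For next month's experiment, take your labmate's advice and digest everything.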